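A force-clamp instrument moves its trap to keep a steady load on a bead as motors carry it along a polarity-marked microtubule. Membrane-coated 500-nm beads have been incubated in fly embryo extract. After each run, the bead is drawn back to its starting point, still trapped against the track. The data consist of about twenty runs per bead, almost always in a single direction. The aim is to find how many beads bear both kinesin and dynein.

Start with how a run arises. A motor must lie within reach of the track, in a patch covering roughly a tenth of the bead. Engaged motors and the coverslip probably limit rotation, so the next run draws on the same patch.

Could diffusion refresh it? Residence time is about area/(4D). An area of 0.06 µm² and a diffusion coefficient D of 1.4 µm²/s give roughly 10 ms, while binding takes hundreds of milliseconds or more. This argument is tentative, but it gives no grounds for treating twenty runs as twenty trials. They amount to one observation of one orientation.

An independent observation therefore requires a new orientation. Give the bead about 45 seconds to show activity and note several pulls. Lift it away from track and coverslip, cut the laser briefly while watching it tumble, then retrap it and record on the same microtubule. Repeat, scoring "both" once it has clearly pulled each way.

Now let p be the probability that a bead with both motors goes plus-ward in a placement, estimated initially from one-way first placements. For similar beads and independent placements, plus then minus has probability p(1−p), as does minus then plus. A population in which every bead has both thus reverses at a rate of 2p(1−p), which is at most one half. Single-motor beads never reverse.

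Likewise, n active placements all agree with probability pⁿ + (1−p)ⁿ. This is the risk of overlooking a motor. It equals one when n is 1, and drops below 5% at six placements for p = 0.5 or fourteen for p = 0.2.

The model also predicts that inhibiting dynein with ciliobrevin will leave dual-motor beads moving plus-ward. Test this, and try pulling any arrested bead free, since stuck beads are uninformative. Hold diameter constant because it affects spontaneous reversal, and measure reversal rates yourself, as evidence beyond simple coated latex is lacking.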